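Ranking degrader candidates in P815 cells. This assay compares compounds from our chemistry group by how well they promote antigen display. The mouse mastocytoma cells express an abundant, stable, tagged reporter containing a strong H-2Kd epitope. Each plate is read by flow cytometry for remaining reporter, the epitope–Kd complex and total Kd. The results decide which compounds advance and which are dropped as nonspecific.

1. Do not drop a compound because total Kd rises. Class I export and stability depend on peptides, which appear to be scarce, so an effective degrader can add Kd molecules to the surface.
2. Add an allotype-specific stain for H-2Dd, having confirmed that Dd does not bind the epitope. This tests for broader upregulation.
3. Run every compound and vehicle on parental and untagged-reporter cells too. A Kd-only rise restricted to degradable reporter supports peptide supply. A parental rise marks an antigen-independent effect. If both allotypes rise only in reporter cells, investigate additional epitopes or effects of reporter loss.
4. Read several times between 30 minutes and 24 hours, including two hours, because display can fade as the reporter runs out.
5. Subtract stained parental background from the complex signal, then score 100 × (1 − untreated/treated). Never divide by total Kd, which would penalize the compounds that raise it most.
6. Tabulate totals separately, and do not require a rise. It has been shown in just one macrophage line and may not occur in P815.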